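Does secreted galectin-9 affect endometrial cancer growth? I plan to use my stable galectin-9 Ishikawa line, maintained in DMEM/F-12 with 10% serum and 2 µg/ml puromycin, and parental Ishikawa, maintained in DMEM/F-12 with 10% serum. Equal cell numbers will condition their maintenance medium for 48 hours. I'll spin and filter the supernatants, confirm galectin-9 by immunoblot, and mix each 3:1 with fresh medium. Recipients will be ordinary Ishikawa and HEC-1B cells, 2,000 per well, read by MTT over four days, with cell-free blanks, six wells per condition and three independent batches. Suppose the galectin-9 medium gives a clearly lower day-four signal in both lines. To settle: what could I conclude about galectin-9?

Let's write down what goes into each recipient well. One gets medium from parental cells. The other gets medium from galectin-9 cells, made in their maintenance medium, which contains 2 µg/ml puromycin. Spinning and filtering won't remove that small molecule, so after mixing 3:1 we have up to 1.5 µg/ml in one arm and none in the other.

Is that enough to matter? Ordinary human cell lines are commonly killed by roughly 0.5 to 2 µg/ml over a few days, and our recipients are unselected and sparsely seeded. The resistant producers may inactivate some drug by acetylation, but we can't assume that they clear it, and even a fraction of that dose could slow growth. Cell-free blanks won't correct for this toxicity, and we would expect it in both lines and in every batch.

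The producers might also differ in other secreted factors or in nutrient consumption. That could contribute, but it is a more speculative explanation than a translation inhibitor added near its killing dose. The immunoblot shows only that galectin-9 is present.

We therefore couldn't conclude anything about galectin-9 and growth, because puromycin carryover is the likeliest cause of the lower signal. We should wash the producers and condition both media without puromycin, ideally using an empty-vector line handled identically as the comparator. Parental medium spiked with 1.5 µg/ml puromycin would show how large the artefact can be. If inhibition persists in drug-free medium, losing it on galectin-9 immunodepletion and restoring it with purified protein would tie it to galectin-9.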